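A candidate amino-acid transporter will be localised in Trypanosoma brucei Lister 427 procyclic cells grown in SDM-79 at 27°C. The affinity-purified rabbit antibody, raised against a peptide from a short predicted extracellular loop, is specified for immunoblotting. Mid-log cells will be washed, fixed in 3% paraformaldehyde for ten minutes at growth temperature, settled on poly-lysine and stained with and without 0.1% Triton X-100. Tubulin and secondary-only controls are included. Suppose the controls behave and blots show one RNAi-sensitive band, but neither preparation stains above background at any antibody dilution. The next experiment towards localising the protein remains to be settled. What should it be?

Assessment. A single RNAi-sensitive band establishes that procyclic cells make the protein and that the antibody recognises it after denaturation. It does not establish recognition of the folded transporter. A short loop held between membrane helices may have little resemblance to the free peptide, so absent staining would be an ordinary result for this reagent and would carry no information about location.

Loss of the protein during preparation deserves consideration, because nutrient transporters can be internalised or degraded when their substrate supply changes. However, the cells are harvested in mid-log growth, and washing followed by ten minutes of fixation leaves little opportunity for the whole pool to disappear. Internalised protein should also remain detectable after permeabilisation. Extraction by Triton is possible for a lightly fixed membrane protein, but cannot account for the equally blank sample without detergent.

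Masking by the procyclin coat or modification of the loop by formaldehyde could explain both negatives. Methanol fixation or antigen retrieval might then recover a signal, but either can disturb the membranes whose identity is at issue, and neither would help if abundance were limiting. With the dilution series exhausted and the controls working, further optimisation has uncertain prospects. Tagging avoids the epitope altogether, and efficient homologous recombination makes it a matter of a few weeks in these cells.

The remaining risk is that a tag alters trafficking or expression. In particular, C-terminal tagging usually replaces the 3′ untranslated region, which governs much of trypanosome gene regulation, while an N-terminal tag can disturb membrane insertion. Agreement between the two would make either artefact unlikely.

The next experiment will therefore be endogenous tagging with mNeonGreen, followed by imaging of live mid-log cells. Each terminus will be tagged in a separate line, and the existing antibody will be used on blots to confirm an intact fusion of appropriately increased size. This is likely to give an interpretable location, and considerably more likely than further antibody staining.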